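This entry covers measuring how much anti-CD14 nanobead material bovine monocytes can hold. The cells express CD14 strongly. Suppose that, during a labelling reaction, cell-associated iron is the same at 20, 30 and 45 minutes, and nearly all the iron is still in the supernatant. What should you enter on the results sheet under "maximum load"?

1. Treat the reading as a lower bound. Human monocytes can level off at half their attainable load or less amid plentiful free nanobeads, and bovine cells might too.
2. Pellet, add fresh beads and incubate another 30 minutes, including a tube at double the dose. Any specific gain shows that room remained.
3. Process antigen-negative cells identically, because background builds up.
4. Keep repeating while the signal climbs. Whether this beats one equally long incubation with all the beads is unknown.
5. Enter the corrected value once it stops rising.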